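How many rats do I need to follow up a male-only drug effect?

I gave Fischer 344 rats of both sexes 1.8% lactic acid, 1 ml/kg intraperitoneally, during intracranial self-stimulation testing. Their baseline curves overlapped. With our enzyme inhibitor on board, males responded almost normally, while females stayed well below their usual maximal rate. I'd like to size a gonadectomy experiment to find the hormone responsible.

Best answer: Hold off on surgery, because your males may simply have faced an easier challenge. Females of this strain can need just a third of the male concentration.

Titrate upward separately until acid alone lowers maximal rate partially and comparably, probably around 5.4% in males and 1.8% in females. Other labs report mixed results, so check yours. Don't give females 5.4%: although evidence is sparse, responding may almost vanish and remain depressed two weeks on. Once each animal regains its original baseline, retest the inhibitor, analyzing each sex separately. Its apparent male advantage may disappear.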